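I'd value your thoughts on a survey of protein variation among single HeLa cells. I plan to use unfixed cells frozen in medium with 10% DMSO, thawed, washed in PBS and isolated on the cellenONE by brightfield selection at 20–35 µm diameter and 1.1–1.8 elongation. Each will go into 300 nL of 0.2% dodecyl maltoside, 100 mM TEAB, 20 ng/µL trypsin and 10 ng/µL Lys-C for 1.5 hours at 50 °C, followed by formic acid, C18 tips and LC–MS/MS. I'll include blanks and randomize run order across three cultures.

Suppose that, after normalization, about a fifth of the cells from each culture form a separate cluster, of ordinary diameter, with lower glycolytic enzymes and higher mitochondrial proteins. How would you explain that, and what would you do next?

Let's imagine we call this an oxidative subpopulation and later prove wrong. Which step escaped our controls? Blanks detect background, randomization handles drift, and three cultures show reproducibility, but all three were frozen, thawed and washed. Nothing checked whether each cell's membrane was intact when we picked it.

Now we follow a cell damaged during thawing. Its soluble cytosolic proteins, including glycolytic enzymes, escape into the PBS, while mitochondria, nucleus and cytoskeleton largely stay behind. It can still pass a brightfield gate for size and shape. If it loses roughly a third to a half of its protein, normalization makes what remains look 1.5 to 2 times as abundant. We get lower glycolysis and higher mitochondrial protein without any regulation. We would need about 20% damaged cells, which is quite ordinary after thawing, washing and waiting for isolation.

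Could it still be real metabolic variation? HeLa cells do vary, but we would expect mostly gradients tied to size and cell cycle, and a discrete cluster with this pattern fits leakage better. We can separate the two in the unnormalized data. Leakage predicts less total signal for the same diameter, loss of unrelated soluble proteins such as peroxiredoxin 1 and cytosolic chaperones, and retention of histones and lamins. Mitochondrial proteins should be roughly unchanged relative to histones, whereas a real mitochondrial increase would raise that ratio.

So our likeliest explanation is that these cells were permeabilized during preparation. Next we add a membrane-impermeant dye such as SYTOX Green just before isolation, use the cellenONE fluorescence channel, and collect positive and negative cells separately, alongside freshly harvested cells. We expect the cluster to follow the dye and largely disappear among intact cells. We then run the survey on dye-negative cells, preferably fresh, and pursue a metabolic explanation only if the cluster persists there.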